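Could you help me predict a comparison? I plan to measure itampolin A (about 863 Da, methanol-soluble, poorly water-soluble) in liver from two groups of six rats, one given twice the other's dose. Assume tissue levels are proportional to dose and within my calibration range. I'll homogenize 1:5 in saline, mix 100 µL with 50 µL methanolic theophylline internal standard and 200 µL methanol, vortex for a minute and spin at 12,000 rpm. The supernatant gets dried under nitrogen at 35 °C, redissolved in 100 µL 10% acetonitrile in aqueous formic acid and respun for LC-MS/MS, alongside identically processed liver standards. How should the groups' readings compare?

The step I would look at hardest is recovery, since a poorly water-soluble compound could stay with the protein pellet or fail to redissolve in 10% acetonitrile, and theophylline is too polar to track either loss. Your extraction is about 70% methanol, though, which should release a methanol-soluble drug well. More importantly, losing a constant fraction, even half, affects both groups and the liver standards alike, so it costs sensitivity without changing the calculated concentrations.

To compress the comparison, the loss would have to grow with concentration, for example if the reconstitution solvent became saturated and the second spin removed the excess. At typical LC-MS/MS levels, you are redissolving roughly nanograms to a few hundred nanograms in 100 µL, so saturation is unlikely. Your standards would also reveal it by flattening at the top, and a linear curve spanning both groups would rule it out.

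You should therefore expect the higher-dose group to read about twice the lower-dose group, with ordinary scatter between animals. Both groups share the same homogenization dilution, so that ratio holds whether you report per millilitre of homogenate or per gram of liver.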